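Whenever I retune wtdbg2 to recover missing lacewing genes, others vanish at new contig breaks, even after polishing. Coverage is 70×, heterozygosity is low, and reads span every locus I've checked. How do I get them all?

Try merging runs, since one can span another's breaks, which polishing can't rejoin. For noisy Nanopore reads, pair ordinary k-mers (`-x ont -p 0 -k 17`) with homopolymer-compressed ones (`-x ont -p 19 -k 0`), which probably find different overlaps.

If they recover different BUSCO genes, run quickmerge with the more complete assembly as query, `-ml 10000` and `-l` near the other's N50. Keep the merge if it beats both equally polished inputs on completeness and contiguity without extra duplication or misjoins. Then polish and purge haplotigs.

Also try Flye, which may win outright. Use the mode matching your reads, adding `--asm-coverage 40` and `--genome-size` if memory is tight. NextDenovo is another good choice for noisy reads. For HiFi, use hifiasm instead.

If a few genes remain broken, patch the best assembly with local assemblies of the spanning reads, checking each join against read alignments. Search for any last absentees with miniprot, because BUSCO misses some intact genes and even excellent assemblies rarely score 100%.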